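Paired pipette recording is meant to reveal which neurons are connected. In rat hippocampal slices it can find far fewer connections than imaging does, even when recordings look clean. Possibly the approaching pipettes leak nucleotides that quieten synapses before the test begins.

Bright flashes are used to track photosynthesis. Given more often than hourly to chilled, brightly lit plants, they reportedly depress it and imitate cold injury, perhaps by overloading electron carriers. In both cases, taking the measurement may alter the living subject, and the alteration could pass for biology.

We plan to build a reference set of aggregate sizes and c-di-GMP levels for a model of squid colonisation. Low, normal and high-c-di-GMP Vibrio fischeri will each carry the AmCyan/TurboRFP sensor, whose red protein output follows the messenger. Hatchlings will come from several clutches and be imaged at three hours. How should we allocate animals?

Allocation depends on whether the instrument disturbs its subject. The sensor accompanies every observation, as the pipettes do, so replication would only make any bias more precise. Exposure also varies, as with flash frequency, but here each strain determines its own, and no change of imaging schedule will reduce it.

The high strain can form small, diffuse groups with this sensor, despite sensible readings in culture. The evidence is qualitative and heavy expression is only a proposed cause, but the model could inherit a reversed size ranking. Plan for six groups.

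1. Prepare a constitutive-GFP-only and a sensor-only version of each strain. Inoculate separate animals at matched doses.
2. Give the GFP groups most of the hatchlings. Size differences can remain marginal at around 100 per strain.
3. Take all areas and counts from these groups, including zeros.
4. Compare area, number and compactness between versions, beginning with the high strain.
5. Enter host sensor ratios only for strains whose versions agree. Mark the others as not reliably measurable.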